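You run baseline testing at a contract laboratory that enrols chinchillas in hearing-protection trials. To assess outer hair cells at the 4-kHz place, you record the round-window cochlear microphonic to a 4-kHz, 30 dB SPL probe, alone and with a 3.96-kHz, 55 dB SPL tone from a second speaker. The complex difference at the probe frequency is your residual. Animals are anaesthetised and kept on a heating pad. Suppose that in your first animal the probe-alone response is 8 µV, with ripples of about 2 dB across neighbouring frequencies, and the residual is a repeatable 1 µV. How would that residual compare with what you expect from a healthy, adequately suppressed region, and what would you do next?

A residual of 1 µV is one eighth of the probe response, or about 18 dB below it. That would look like poor suppression or hair cell loss if the whole 8 µV arose at the 4-kHz place. A round-window electrode, however, favours nearby basal cells, which respond almost in phase and nearly linearly at these levels. Currents from the 4-kHz peak are more distant and partly cancel through rapid phase rotation. Even complete local suppression should therefore leave most of the response intact.

The ripples provide a separate estimate. If a delayed local component interferes with a steady basal one at amplitude ratio r, the peak-to-trough ratio is (1 + r)/(1 − r). Taking 2 dB as peak to trough gives r of about 0.115, or 0.9 µV. Complex subtraction recovers the suppressed component whatever its phase, so this is directly comparable with the measured 1 µV.

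The agreement could mislead if the residual came from somewhere else. Separate speakers make interaction within a transducer unlikely, and 55 dB SPL is too weak to saturate basal cells driven well below their best frequency. Neural phase locking is weak at 4 kHz, which limits any neurophonic contribution. Drift could leave a subtraction remainder, but would hardly give a repeatable one of the predicted size in a warmed animal. Substantial undersuppression is also unlikely, since a tone only 40 Hz away and 25 dB stronger should dominate the local response, and the residual already accounts for the ripple.

The 1 µV residual is about what a healthy, adequately suppressed 4-kHz region should give. Record it as this animal's baseline and continue testing with the same settings. Confidence in this reading is good, although the expected amplitude is approximate.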